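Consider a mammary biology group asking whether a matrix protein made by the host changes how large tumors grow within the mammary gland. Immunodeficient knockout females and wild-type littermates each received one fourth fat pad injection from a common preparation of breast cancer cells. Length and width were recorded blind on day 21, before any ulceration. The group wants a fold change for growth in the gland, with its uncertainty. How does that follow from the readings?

Start with volume, V = length × width²/2. Growth multiplies cell numbers, so influences on it are conveniently added on a log scale. For genotype g at site s on a fixed day, write

log V = baseline + H(g) + S(s) + I(g,s) + error.

Here H is the host contribution, S is the site contribution, and I is their interaction. Subtracting the genotype means at one site cancels the baseline and S, leaving D = ΔH + ΔI(s).

One site cannot separate those two terms. This matters when the aim is to judge a host effect generally or predict it elsewhere, because flank and fat pad can each hide effects that the other reveals. Such aims require both sites.

This group asks about growth within the mammary gland, where its tumors grew. The sum ΔH + ΔI(fat pad) is exactly the quantity wanted, so the ordinary two-group comparison is right.

Calculate D as the knockout mean log volume minus the wild-type mean. Its standard error is SE = √(v₁/n₁ + v₂/n₂), using each group's log-volume variance and mouse count. Report exp(D), with limits exp(D ± t × SE) using Welch's critical t, as the day 21 fat pad fold change.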